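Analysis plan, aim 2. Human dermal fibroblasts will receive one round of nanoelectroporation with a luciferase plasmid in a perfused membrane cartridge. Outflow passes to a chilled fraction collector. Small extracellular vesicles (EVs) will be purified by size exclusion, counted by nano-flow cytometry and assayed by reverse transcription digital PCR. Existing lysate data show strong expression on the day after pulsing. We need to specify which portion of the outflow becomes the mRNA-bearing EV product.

Fraction collection will begin at the pulse, with no outflow sent to waste. EV mRNA can peak together with cellular mRNA, at around 8 hours, and fall quickly while expression and secretion remain high. Particle release can peak later, near 12 hours. Allowing a day for export could therefore discard the richest fractions.

We will analyze consecutive 4-hour fractions through 32 hours, alongside outflow from untreated and buffer-pulsed cartridges. For each fraction, we will determine total particles, N, and total transcript copies, M, from DNase-treated RNA. Reactions without reverse transcriptase will test whether early signal comes from plasmid.

Each possible endpoint will be scored by cumulative yield, ΣM, and pooled loading, ΣM/ΣN. The product pool will close where further fractions contribute many particles but few copies. Our provisional pool is 0–16 hours, with an 8–12 hour endpoint considered if higher loading is required. Acceptance requires full-length transcript and luciferase activity in recipient cells.

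The expected timings rest on limited evidence from another cell type and device, so this cartridge's own fractions will decide the endpoint.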